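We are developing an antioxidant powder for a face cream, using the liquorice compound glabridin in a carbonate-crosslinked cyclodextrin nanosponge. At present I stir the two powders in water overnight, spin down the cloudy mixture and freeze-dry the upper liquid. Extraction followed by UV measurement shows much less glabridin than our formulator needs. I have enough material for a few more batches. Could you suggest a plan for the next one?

Switch to absolute ethanol and keep the solid. Glabridin hardly dissolves in water, and having it in solution probably matters more than water's stronger push into the cavities. Your spin also discards any loaded particles that settle.

Once a pinch of polymer proves insoluble and non-sticky in ethanol, stir 5 mg/mL carrier with 10 mg/mL fully dissolved glabridin for 48 hours at room temperature, away from light. Filter, then dry for three days at 25 °C. A roughly tenfold improvement is possible, but evidence is limited, so assay water and 50% ethanol batches collected identically.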